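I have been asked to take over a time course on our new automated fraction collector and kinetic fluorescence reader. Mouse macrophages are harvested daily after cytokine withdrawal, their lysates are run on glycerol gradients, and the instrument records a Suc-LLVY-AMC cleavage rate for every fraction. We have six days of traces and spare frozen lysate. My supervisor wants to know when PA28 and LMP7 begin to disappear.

I need to blot each day's lysate for both proteins and date any decline from the bands. Even precise rates could mislead me, since gradient activity may barely register PA28 loss. For LMP7 loss, I cannot even predict the direction, because laboratories report lower, unchanged and higher cleavage for reasons still unknown. Given that mixed record, our system could behave differently again. I will run wild-type cells and both knockouts through the same preparation and reader before attaching any meaning to a bend in the time course.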